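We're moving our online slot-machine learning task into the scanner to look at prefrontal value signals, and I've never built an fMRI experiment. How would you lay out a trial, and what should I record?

I'd start with a trial of about thirteen seconds. Show the machines for up to 2 seconds while the person chooses, highlight the choice for half a second, allow about 3 seconds for a confidence rating, wait a jittered 2 to 5 seconds, show the outcome for 1 second, then show fixation for a jittered 2 to 6 seconds. The jitter matters because the BOLD response is slow, and you need to separate value at choice from the response to winning. Aim for about 180 trials over three or four runs.

Randomise the machines' sides so value isn't tied to a finger, and match their visual appearance. Let payoffs drift or introduce new machines so learning continues. Vary payout size independently of win probability, and include choices between two good and two poor machines, because value otherwise travels with confidence, which ventromedial prefrontal cortex also tracks. On every trial, ask how likely it is that they chose the better machine, from 50% to 100%, with a random cursor start. You can then let value and confidence compete in one model, both z-scored and with orthogonalisation off. Asking may itself affect the signal, but accuracy and RT are poor substitutes.

Start each run from the scanner trigger and log every pulse, actual screen onset and button press on one clock. Save the options, positions, choice, RT, rating, cursor start, outcome, underlying payoffs, missed trials and random seed, writing to disk after each trial. Record pulse and breathing, plus gaze if available.

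At 3T, reasonable starting settings are 2 to 2.5 mm voxels, a TR of 1 to 1.5 seconds, a TE near 30 ms and multiband 3 or 4, plus a T1 anatomical and field maps. Ventromedial prefrontal cortex is prone to signal dropout, so ask your physicist about tilting slices roughly 30 degrees from the AC-PC line, or using multi-echo if pilot coverage is poor.

Before booking participants, run your online choices through the proposed timings and check that the convolved value, RT and outcome regressors are separable. Pilot the slower task behaviourally, since delays can change learning, and check how strongly ratings correlate with value. Give people practice before scanning. Finally, scan one or two volunteers and analyse them fully. Clear motor activation to button presses is a quick check that your logs and images line up.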